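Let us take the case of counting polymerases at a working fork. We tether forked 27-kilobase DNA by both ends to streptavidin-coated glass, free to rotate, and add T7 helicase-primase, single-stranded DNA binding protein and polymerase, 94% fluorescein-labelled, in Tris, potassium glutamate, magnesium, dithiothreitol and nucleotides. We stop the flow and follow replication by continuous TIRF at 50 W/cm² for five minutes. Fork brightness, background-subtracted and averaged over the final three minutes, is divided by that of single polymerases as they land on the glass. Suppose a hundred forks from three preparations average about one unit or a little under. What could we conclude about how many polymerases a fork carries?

We first ask whether a polymerase at the fork is still as bright as one that has just landed. Labelling at 94% costs us little, but bleaching could cost much more. At 50 W/cm², fluorescein is excited roughly tens of thousands of times per second, and without an oxygen scavenger we expect it to last only seconds. Our averaging begins after two minutes of illumination, by which time any polymerase present from the start is almost certainly dark. Our calibration, however, uses fresh dye.

The remaining signal therefore probably comes from polymerases recently arrived from solution, each glowing briefly before it bleaches or leaves. A fork holding several polymerases, mostly dark, could easily average one unit, and a hundred forks would all share that bias. To get a count, we should measure the bleaching time, add an oxygen scavenger with a more stable dye, and use the first frames from forks that have been replicating in the dark.

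As it stands, we have a lower limit of about one polymerase on average, and we cannot conclude that a fork carries only one.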